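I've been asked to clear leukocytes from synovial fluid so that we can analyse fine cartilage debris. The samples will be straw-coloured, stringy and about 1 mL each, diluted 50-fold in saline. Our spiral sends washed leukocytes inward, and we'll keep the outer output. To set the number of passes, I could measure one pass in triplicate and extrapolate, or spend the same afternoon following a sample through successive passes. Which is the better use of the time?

Extrapolation assumes that the liquid is the same on every trip. But something stringy may keep part of its structure after dilution, interfere with sorting, and then be broken down or drained away by the sorting itself. Replicating the first pass would never reveal that.

Joint fluid owes its stringiness to hyaluronan. If that disturbs the leukocyte stream only at first, I'd overestimate the passes needed, and might reject the chip altogether.

Viscous semen sets a precedent. Despite 50-fold dilution, most leukocyte-sized beads can initially leave with the sperm, whose own focusing is unaffected. A pass or two conditions the fluid, probably by clearing gel, and only then does purification take hold. Dissolved hyaluronan may neither interfere nor clear in that way, so I need to look.

I'll follow successive passes, starting with four at the washed-cell flow rate. I'll add fluorescent 10-µm beads to the 50 mL, check that the dead volume is below the expected final 3 mL, and measure beads, leukocytes and debris after each round. If conditioning occurs, the fraction of beads retained should drop in later rounds, and images should show them regaining the inner wall. If they never do, I'll try a greater dilution.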